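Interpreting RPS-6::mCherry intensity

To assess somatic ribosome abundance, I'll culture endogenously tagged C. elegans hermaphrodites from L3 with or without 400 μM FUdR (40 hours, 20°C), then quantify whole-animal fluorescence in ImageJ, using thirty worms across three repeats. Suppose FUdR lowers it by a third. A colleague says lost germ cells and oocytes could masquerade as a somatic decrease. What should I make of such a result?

Whole-animal fluorescence can stand in for the soma only if the germline contributes little, or contributes equally in both groups. An endogenous RPS-6 tag labels ribosomes in the germline as well as the soma, so it matters what each group looks like when you image it.

Forty hours from L3 at 20°C, your controls will be gravid adults with two full gonad arms, ribosome-rich oocytes and embryos in the uterus. FUdR at 400 μM from L3 blocks DNA synthesis during the main expansion of the germline, so treated animals should have much smaller gonads and few normal oocytes or embryos. The reproductive signal therefore won't cancel in the comparison.

The size of the effect fits too. If reproductive tissue supplies roughly 40% of the control signal and FUdR removes four-fifths of it, the total falls by about a third with no somatic change. Those figures are illustrative, but they are reasonable for tissue that fills so much of an adult and stocks eggs with ribosomes.

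Treated worms may also be smaller, which lowers integrated intensity even at an unchanged ribosome concentration. Using mean intensity doesn't fully solve this, because it still depends on body thickness and on the proportion of bright tissue.

Your colleague's explanation could account for the entire drop, and I think it likely accounts for much of it. Report the result as lower whole-animal RPS-6::mCherry, without inferring fewer somatic ribosomes. To answer the somatic question, measure gonad-free regions such as the head, or defined hypodermal and intestinal cells in confocal sections, in stage-matched animals. You could also repeat the comparison in germline-deficient glp-1 animals, bearing in mind that germline loss itself alters somatic physiology. A decrease that persists within defined somatic cells would support your interpretation.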